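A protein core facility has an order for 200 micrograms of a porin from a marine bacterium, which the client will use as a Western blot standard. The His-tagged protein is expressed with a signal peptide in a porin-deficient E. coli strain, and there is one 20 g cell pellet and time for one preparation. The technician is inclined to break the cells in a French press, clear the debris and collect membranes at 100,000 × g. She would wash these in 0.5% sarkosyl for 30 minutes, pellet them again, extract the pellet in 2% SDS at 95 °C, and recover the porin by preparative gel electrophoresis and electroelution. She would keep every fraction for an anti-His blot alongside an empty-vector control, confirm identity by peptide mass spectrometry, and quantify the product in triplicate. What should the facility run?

A Western blot standard needs the right polypeptide in a known amount, and it will be denatured in use. Boiling in SDS and electroelution therefore sacrifice nothing the client needs, and a milder purification aimed at folded trimers would add work without benefit. The order is also small for 20 g of cells, so even modest expression and substantial losses should leave enough.

The main uncertainty is where the porin will fractionate. Sarkosyl usually dissolves the inner membrane and leaves outer membrane proteins behind, but a foreign porin may assemble poorly in E. coli and be partly released by the wash. It could also form inclusion bodies and sediment with the debris. Either would be serious if those fractions were discarded. Here every fraction is kept and blotted against an empty-vector control, so a misplaced protein can be located and recovered without a second pellet. The pellet from the debris spin could be extracted in the same hot SDS, and a sarkosyl supernatant could be concentrated for the gel.

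Contamination by host proteins of similar size is a smaller risk, since the strain lacks the major porins that would most likely comigrate. OmpA may remain, but peptide mass spectrometry should reveal substantial contamination as well as confirm identity. An uncleaved signal peptide could produce a slightly larger species, which would probably show as a doublet on the blot. Heating to 95 °C should dissociate the trimers into monomers, giving a suitable band to excise. None of these possibilities justifies a detergent screen or an added affinity column.

The facility should run the preparation as the technician proposes, taking the fraction that her anti-His blot shows to contain the porin forward to the preparative gel, and release the product after the planned identification and triplicate quantification.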